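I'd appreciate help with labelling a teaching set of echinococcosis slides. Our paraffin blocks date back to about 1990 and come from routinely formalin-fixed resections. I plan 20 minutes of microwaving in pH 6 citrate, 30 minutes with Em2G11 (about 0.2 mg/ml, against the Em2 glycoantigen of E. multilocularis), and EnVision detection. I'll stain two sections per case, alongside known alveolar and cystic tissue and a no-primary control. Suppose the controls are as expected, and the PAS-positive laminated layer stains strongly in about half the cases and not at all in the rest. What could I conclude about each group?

My first thought is whether the unstained cases could be alveolar disease that has lost its antigen through fixation or storage. Formalin masks epitopes mainly by cross-linking proteins, whereas Em2G11 recognises a carbohydrate on the abundant mucins of the laminated layer. That target should tolerate formalin and decades in paraffin well, and the citrate heating adds some margin. The blocks' age also reflects time in wax, since routine resections usually spend only days in fixative. To explain these results, damage would have to abolish an abundant antigen in half the cases while leaving it strong in the others. I would expect deterioration to produce a range of weak and patchy staining, probably related to age, so the clean split argues against it.

I also wonder whether a negative section might simply have missed the parasite, as can happen in a largely necrotic lesion. Here, though, PAS shows that the laminated layer is present, so the structure that should carry Em2 is there and fails to stain. The known cystic tissue and the no-primary control also make nonspecific staining an unlikely explanation for the positives.

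I would therefore label the strongly stained group as alveolar echinococcosis, caused by E. multilocularis. I would label the group with a PAS-positive but Em2G11-negative laminated layer as cystic echinococcosis, consistent with E. granulosus sensu lato. That second identification is by exclusion, so it gives no genotype, and a patient from Central or South America would warrant considering the rare neotropical species. While writing the labels, I would check for the matching morphology, which is also the useful teaching point: thin, convoluted layers around many small infiltrating vesicles in alveolar disease, and a thick, striated layer within a fibrous capsule in cystic disease. Only a case with conflicting morphology or history would need PCR.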